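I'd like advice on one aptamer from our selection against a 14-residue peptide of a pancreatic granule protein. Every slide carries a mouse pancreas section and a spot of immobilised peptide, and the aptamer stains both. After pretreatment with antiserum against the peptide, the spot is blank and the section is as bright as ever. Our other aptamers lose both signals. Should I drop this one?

Yes, drop it as probably off-target. Persistent staining can mislead when an antiserum leaves part of the peptide free for the aptamer. Your blank spot shows that this serum does prevent this aptamer from binding the peptide, on the same slide and under the same conditions. The other aptamers show that blocking also works within the section. The remaining signal therefore most likely comes from another tissue component, and there is no reason to search for a second epitope. Continue your validation with the aptamers that were blocked.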